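Purification should deliver an enzyme free of its regulators. Human UDP-glucose dehydrogenase from bacteria, however, keeps a host inhibitor through salt washes and gel filtration. The resulting lag passes for the enzyme's own behaviour until alkaline borate removes the inhibitor.

A calcium-free wash should likewise release the human channel TRPM2 from calcium-driven inactivation. It doesn't, probably because traces suffice, and a stronger calcium binder gives partial recovery. In both, an unintended exposure can masquerade as a built-in property.

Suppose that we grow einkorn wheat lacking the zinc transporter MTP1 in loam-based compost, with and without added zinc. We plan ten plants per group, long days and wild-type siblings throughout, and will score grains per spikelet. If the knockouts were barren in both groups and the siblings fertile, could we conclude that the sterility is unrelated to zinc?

That inference needs one group to be effectively unexposed. Where the background already drives a response to its limit, adding more reveals nothing. Compost could be our retained inhibitor or residual calcium, making a curable defect look permanent.

In bread wheat without MTP1, ordinary compost can cause complete male and female sterility through zinc toxicity, and soil with half the zinc still gives no selfed seed. Einkorn may differ, so test it as follows.

1. Wash all compost from the roots of knockout and sibling seedlings.
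2. Transplant into equal volumes of sand and perlite.
3. Feed three times weekly with nutrients containing 0.005 µM zinc sulfate, which restores fertility in bread wheat.
4. Add zinc back to a subset in the same medium, at several doses.
5. Measure anther zinc and grain set. If zinc is responsible, restricted knockouts should set grain, and sufficient added zinc should abolish it.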